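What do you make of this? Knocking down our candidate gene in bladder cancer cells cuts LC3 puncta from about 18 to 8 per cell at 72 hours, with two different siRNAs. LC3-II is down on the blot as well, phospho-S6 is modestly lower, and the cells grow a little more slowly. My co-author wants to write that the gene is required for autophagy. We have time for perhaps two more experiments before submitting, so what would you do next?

I wouldn't write "required for autophagy" yet. Fewer puncta and less LC3-II can mean either reduced formation or faster clearance. Lower phospho-S6 hints at reduced mTORC1 activity, which normally stimulates autophagy, so your co-author could have the direction backward. Where basal autophagy is high, as 18 puncta per cell may indicate, mTOR inhibition can lower both readouts by speeding clearance more than formation. Whether a modest drop in mTORC1 activity does that in your cells is uncertain, so I'd spend the two experiments as follows.

1. Measure flux first. At 72 hours, compare control and both siRNAs with and without 100 nM bafilomycin A1 for the final two hours, both in full medium and with two hours of EBSS or 250 nM Torin 1. Blot for LC3 and p62 in three independent repeats, with ATG7 knockdown as a positive control if you have it. If bafilomycin adds less LC3-II in the knockdown than in the control, flux is reduced. If it adds as much or more, autophagy is intact or faster, and the claim has to go. Judge EBSS and Torin by their bafilomycin lanes too, since they may not raise LC3-II on their own.

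2. Let that result choose the second. If flux is reduced, rescue it with an siRNA-resistant cDNA, using the same bafilomycin readout, since this is the strongest answer to off-target concerns. Order the construct now. If flux looks increased, or a rescue isn't feasible in time, use mCherry-GFP-LC3 for independent confirmation. Faster clearance should raise the proportion of red-only puncta, whereas impaired formation should reduce both red and yellow counts.

Seed so that all wells reach similar density at harvest, and give them fresh medium at the same time beforehand. Faster-growing controls can crowd and exhaust their medium, raising their puncta and mimicking a knockdown effect. Save RNA from the first experiment too, because lower LC3B transcription could reduce LC3-II without a comparable defect in autophagy.

For now, you can say that knockdown "reduces steady-state LC3 puncta and LC3-II levels." Reduced flux with a rescue would justify "promotes autophagy" or "is required for efficient autophagy." I'd reserve an unqualified "required" for near-complete loss of flux.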